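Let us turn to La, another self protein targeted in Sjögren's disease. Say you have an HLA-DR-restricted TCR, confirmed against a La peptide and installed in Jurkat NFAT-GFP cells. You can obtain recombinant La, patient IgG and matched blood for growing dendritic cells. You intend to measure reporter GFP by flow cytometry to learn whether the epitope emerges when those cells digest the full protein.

Allow for a reporter that fires before you add antigen. A DRB1*15:01-restricted Ro60 reporter does this on cultured human dendritic cells, and such a baseline can hide the rise you hope to measure. Whether La receptors behave similarly is unsettled, so build in the check.

First, prepare dendritic cells, monocytes and PBMCs from one matched donor, with unloaded wells for each. For Ro60, dendritic cells present most efficiently, but the weaker presenters may be quieter.

Second, make immune complexes, borrowing the Ro60 amounts as a starting point. Incubate La with high-titer anti-La IgG for an hour or more, then dilute tenfold into culture to reach 2 µg/mL protein and 20 µg/mL IgG. Begin loading dendritic cells during their overnight maturation. Prepare an unrelated complex and La with healthy IgG as controls.

Third, combine 50,000 reporters with 50,000 dendritic cells, 50,000 monocytes or 300,000 PBMCs. Give parallel loaded and unloaded wells anti-HLA-DR or isotype at 10 µg/mL. Include reporter alone, an irrelevant TCR and cognate peptide. Read the GFP-positive percentage the next day.

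Fourth, inspect the controls. Troubleshoot if reporter alone or the irrelevant TCR fires, if peptide does nothing, or if the signal survives blockade. A blockable baseline tells you that HLA-DR is required. It does not tell you that the cells are presenting their own La.

Is this sure to give an answer? No. The amounts may need adjusting for La, and the other presenters may be too weak or may also trigger the reporter unloaded.

Finally, make your call. If unloaded dendritic cells are quiet, compare them with loaded ones as usual. If their signal is strong and blockable, keep the TCR and look for a blockable rise over controls on a quiet presenter. If nothing stays quiet, leave processing open and repeat with another matched donor.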